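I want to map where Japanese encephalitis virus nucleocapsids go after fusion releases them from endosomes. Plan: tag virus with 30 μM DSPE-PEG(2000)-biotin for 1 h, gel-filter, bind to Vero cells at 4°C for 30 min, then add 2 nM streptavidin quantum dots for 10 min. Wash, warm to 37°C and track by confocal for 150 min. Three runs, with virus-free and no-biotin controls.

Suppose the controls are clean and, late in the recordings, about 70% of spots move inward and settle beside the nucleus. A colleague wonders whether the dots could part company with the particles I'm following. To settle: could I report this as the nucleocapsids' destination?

DSPE inserts into the viral envelope, so the dots are attached to lipid. At fusion, that lipid merges with the endosomal membrane, leaving the dots facing the lumen while the unlabelled nucleocapsid enters the cytosol. The separation my colleague suspects therefore happens at exactly the step I care about, well within 150 minutes. Endosomes travel towards the nucleus whether or not their virus has fused, which explains the 70%. Clean controls show only that labelling depends on biotin and the virus preparation. Following nucleocapsids requires a capsid or genome label.

No, I can report this only as the destination of the envelope label, probably late endosomes and lysosomes.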